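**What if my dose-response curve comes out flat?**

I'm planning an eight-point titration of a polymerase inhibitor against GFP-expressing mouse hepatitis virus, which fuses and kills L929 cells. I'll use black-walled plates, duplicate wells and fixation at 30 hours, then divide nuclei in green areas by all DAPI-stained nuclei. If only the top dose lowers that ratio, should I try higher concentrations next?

**Best answer**

Ask first whether a cell has to be reasonably healthy to enter your numerator. Detection that depends on a cell's condition tends to miss those in the worst shape. Receptor probes, for example, can undercount impaired T cells in tumours, probably because binding needs more or stronger receptors than those cells have.

Your GFP peaks around 20–24 hours, then fades quickly as infected cells die. At 30 hours, heavily infected vehicle wells could score no higher than partly protected wells that are still bright. That would flatten the curve and make the inhibitor seem less potent.

So revisit the images before raising the dose. Some syncytia stay attached after losing GFP, and your ratio counts their nuclei as uninfected. Pick them out as nuclear clusters using only DAPI, and validate the cutoffs with hand-marked syncytia and equally dense uninfected wells. Plot syncytium count and area, GFP area and cell number against dose. If fading hid the effect, dark syncytia should be plentiful in vehicle wells and decline with treatment.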